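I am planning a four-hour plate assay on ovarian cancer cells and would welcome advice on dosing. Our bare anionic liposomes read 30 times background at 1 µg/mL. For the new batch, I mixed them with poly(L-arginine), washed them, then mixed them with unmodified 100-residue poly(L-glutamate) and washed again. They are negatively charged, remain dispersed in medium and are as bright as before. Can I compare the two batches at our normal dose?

Yes, run both at 1 µg/mL. Poly(L-glutamate) calls for a larger dose when its chains are densely anchored by one end. In that arrangement they probably form a brush that hinders cell contact, and association can drop to about a tenth of the bare level. Your chains are adsorbed onto poly(L-arginine), where they lie in loops and flat segments, so that concern does not apply.

Proceed with an ordinary matched-dose comparison:

1. Seed replicate wells for untreated cells, bare liposomes and coated liposomes. Include cell-free wells with each preparation to reveal material that survives washing.
2. Add both preparations at the same lipid concentration, incubate for four hours and wash them identically.
3. Set the detector gain so that the brightest wells remain in range, and use it for the whole plate.
4. Subtract the autofluorescence of untreated cells. Your batches are equally bright, so no brightness adjustment is needed.
5. Divide the net coated signal by the net bare signal to obtain relative association, r.
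6. Confirm that viability and wash background are acceptable, and repeat with independent preparations.

For choosing the initial gain, allow for roughly a tenfold increase. The expected total is A + r(S − A), with A representing autofluorescence and S the total bare signal. Taking A = 1, S = 30 and r = 10 gives about 290 times background. That factor rests on one ovarian cancer line, so report the ratio you actually obtain. If you later want to use it to scale doses, first check with a lower dose that net signal is proportional to concentration.

Describe the result as cell association, because the plate reader counts both surface-bound and internalized liposomes. Your usual amount of lipid per well is enough to plan on.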